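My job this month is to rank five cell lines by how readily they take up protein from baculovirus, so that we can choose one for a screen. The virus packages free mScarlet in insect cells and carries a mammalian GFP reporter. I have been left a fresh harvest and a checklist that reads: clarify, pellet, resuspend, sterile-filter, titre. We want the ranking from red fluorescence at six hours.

That fourth step could leave all five lines too dim to rank. Filtering concentrated particles can wreck their delivery of free protein, yet the GFP titre would still look respectable. I will instead filter the clarified harvest at 0.45 µm before pelleting, keep everything sterile afterwards and culture an aliquot for contaminants. Before comparing lines, I want to see clear mScarlet delivery to HEK293T cells at 4–8 hours. Any added handling must preserve that signal against an untreated portion at the same non-saturating transducing dose.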